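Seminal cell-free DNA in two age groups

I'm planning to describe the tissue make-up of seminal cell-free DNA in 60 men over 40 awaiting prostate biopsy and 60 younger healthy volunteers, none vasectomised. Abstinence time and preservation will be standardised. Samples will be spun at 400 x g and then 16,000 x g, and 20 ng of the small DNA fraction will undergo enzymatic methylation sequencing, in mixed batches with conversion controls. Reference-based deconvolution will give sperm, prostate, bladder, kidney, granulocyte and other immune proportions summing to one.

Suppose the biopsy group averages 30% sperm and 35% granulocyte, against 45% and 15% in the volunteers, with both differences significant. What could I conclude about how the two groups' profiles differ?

Deconvolution estimates each source's share of the DNA, and standardised handling with mixed batches makes those shares reasonable to compare between groups.

Because the shares sum to one, extra granulocyte DNA could lower the sperm percentage without any loss of sperm DNA. If granulocyte DNA alone rose enough to move from 15% to 35%, everything else would shrink by a factor of 65/85, taking sperm from 45% to about 34%. That is roughly two-thirds or more of the observed fall. Among non-granulocyte DNA, sperm would make up about 46% in the biopsy group and 53% in the volunteers, calculated roughly from the group means.

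This would matter if you were claiming that the older men release less sperm DNA per millilitre, which a fixed 20 ng input does not measure. Your aim, however, is to describe tissue make-up, and a smaller share is a real difference in make-up whichever component drives it.

You could conclude that **seminal cell-free DNA in the older men awaiting biopsy has a higher granulocyte proportion, by 20 percentage points, and a lower sperm proportion, by 15 points, than in younger healthy volunteers**. Sperm is the larger of these two contributors in the volunteers, while granulocytes slightly exceed it in the biopsy group. Report these as linked shifts in relative composition between two groups that differ in both age and clinical status.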